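A protein chain emerging from a ribosome accepts a bulky chemical tag only where it has cleared the exit tunnel. Poor tagging suggests a compact chain still tucked inside. But even exposed sites reach different maxima in different constructs, possibly through shielding, so each construct must be judged against its own maximum.

Diffusion MRI offers a second example. Brain regions with more scattered fibre directions tend to contain less myelin, so a signal change regressed on direction alone includes an effect of density and can receive the wrong explanation. Both variables belong in the model. In each field, the things compared differ in an extra quantity that reaches the readout.

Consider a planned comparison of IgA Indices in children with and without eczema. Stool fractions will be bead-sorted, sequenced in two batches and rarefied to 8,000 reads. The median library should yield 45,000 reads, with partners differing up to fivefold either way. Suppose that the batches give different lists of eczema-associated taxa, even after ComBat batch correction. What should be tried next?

The conditions of measurement here vary from one pair to the next. When such variation enters a score, whichever group happens to have more of it stands out, and a correction applied to whole batches leaves it in place. Each child has a depth ratio, much as each construct has a tagging maximum. If that ratio lines up with eczema in one batch, it could create associations or conceal real ones, in a direction that cannot be predicted.

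The IgA Index can retain an effect of unequal raw depths after rarefaction has equalised the totals. No simple rescaling is established, so follow the imaging example and model it. Take rel_depth = log2(IgA+ reads / IgA− reads) from the original counts, plot it by group and batch, and test it by PERMANOVA. Fit index ~ eczema + rel_depth + batch + age + sex with false discovery control, then check whether surviving effects point the same way in both batches.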